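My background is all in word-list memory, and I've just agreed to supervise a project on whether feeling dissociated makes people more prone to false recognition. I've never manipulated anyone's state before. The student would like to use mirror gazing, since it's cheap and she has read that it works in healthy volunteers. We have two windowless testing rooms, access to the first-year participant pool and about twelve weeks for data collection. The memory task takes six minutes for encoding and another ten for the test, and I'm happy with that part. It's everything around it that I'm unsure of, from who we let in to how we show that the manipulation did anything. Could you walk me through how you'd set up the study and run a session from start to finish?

I'd randomize about 128 people to mirror gazing or a control, giving 80% power for d = 0.5 at twelve sessions a week. Get ethics approval now, and prescreen out psychosis, PTSD, dissociative or panic disorders, epilepsy and body dysmorphia. Measure trait dissociation (DES-II) then too, on a separate day from testing.

Book 45 minutes per person. Take consent, mentioning possible odd perceptions without describing them, then measure state dissociation (CADSS self-report items) and anxiety. The mirror group gazes into their own eyes for ten minutes from 40 cm, with a dim lamp behind them giving about 1 lux at the face. Controls read a neutral factual article, free of your list words and lures, on a dim screen for the same time in the same light. Avoid a neutral video, since passive watching alone in dim light can itself produce detachment and hide your effect. Use a script, and run both conditions in both rooms.

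The state can fade within minutes, so take a few quick dissociation and anxiety ratings and start encoding immediately, keeping the lights low. Teach the task beforehand. Repeat the ratings after encoding and after the test, and give the full CADSS last, asking about the gazing or reading period. If retrieval is your interest, put the induction after encoding instead.

Your manipulation check is a larger rise in depersonalization and derealization than in controls. Score absorption separately, since reading can raise it too. Keep nonresponders in, and preregister that. Stop if anyone is distressed, and finish with lights up, a debrief and a check that they feel normal, with a clinical contact available.

Pilot ten people first, checking that controls stay roughly flat on depersonalization, as reading isn't guaranteed to be inert. If the effect is gone before encoding ends, split the lists with two-minute gazing top-ups, and matching reading for controls.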